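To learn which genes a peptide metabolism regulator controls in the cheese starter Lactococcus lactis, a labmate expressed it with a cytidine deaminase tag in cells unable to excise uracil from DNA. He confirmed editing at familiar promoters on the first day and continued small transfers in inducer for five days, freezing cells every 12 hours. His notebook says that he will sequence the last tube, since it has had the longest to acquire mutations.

The last tube could be among his poorest. Although mutations are inherited, their frequency can fall across target promoters after an early high, even with steady induction and small transfers. The likeliest explanation is that edited cells lose the race to fitter neighbors.

He should first run Sanger reads on several strong and weak known targets throughout his frozen series, scoring each promoter's most edited base. Genome sequencing should use the time when those scores are highest. Expect that near 24 hours, but only his own series can establish it for Lactococcus.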